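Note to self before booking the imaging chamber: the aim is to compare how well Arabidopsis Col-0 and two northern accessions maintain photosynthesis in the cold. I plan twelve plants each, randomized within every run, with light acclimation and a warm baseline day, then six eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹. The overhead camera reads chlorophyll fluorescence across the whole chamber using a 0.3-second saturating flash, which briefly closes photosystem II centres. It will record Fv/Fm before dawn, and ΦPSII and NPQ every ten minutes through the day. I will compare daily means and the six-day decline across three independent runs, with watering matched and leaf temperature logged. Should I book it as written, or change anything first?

Randomization, matched watering and logged leaf temperature deal with position, drought and lamp warming, and three runs give real replication. What remains is what a leaf experiences over the week.

On the warm day, carbon fixation drains electrons quickly and repair keeps pace with damage, so the flashes should be harmless. At 4 °C, both processes slow while 800 µmol of light keeps arriving. That is your intended stress. But the leaf also receives 48 saturating flashes a day, or 288 over the cold period, and each reading is taken on tissue that has had all the earlier ones.

Could the extra light matter simply as dose? Assuming flashes of around 8,000 µmol, they add only about half a percent to the daily total, so I would drop that worry, along with sustained heating. Ten minutes is also ample for the transient closure of photosystem II to relax.

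Lasting injury is harder to dismiss. Each flash pushes a burst of electrons into a chain whose outlets are slowed by cold. From general knowledge of chilling, photosystem I is vulnerable when its acceptors are full, and it takes days to replace. Strong background light may protect it by keeping it oxidized, so damage is a risk rather than a certainty. Still, an unrepaired loss of just 0.1% per flash in either photosystem compounds to about 25% by the end.

That loss would appear as falling ΦPSII and perhaps Fv/Fm, exactly the result you expect from cold. Accessions could differ in their tolerance of flashes, too. Because the whole chamber is flashed, no plant would reveal the problem, and all three runs would reproduce it. Meanwhile, daily means and a six-day trend hardly need 48 readings a day.

I am unsure whether the damage would be large, but confident that sparser sampling costs you little. Book the chamber with the predawn reading and about four fixed daytime readings. In the first run, cover a few extra plants of each accession only during the daytime flashes, then compare their final Fv/Fm and ΦPSII with the rest.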